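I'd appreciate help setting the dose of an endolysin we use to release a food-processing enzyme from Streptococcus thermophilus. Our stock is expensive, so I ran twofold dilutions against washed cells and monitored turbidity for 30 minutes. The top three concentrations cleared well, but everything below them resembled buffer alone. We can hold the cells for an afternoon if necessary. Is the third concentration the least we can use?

Run the dilution series again for no less than three hours, and keep going if any well has yet to level out. Dilution can lengthen the delay before lysis, so a low dose may look like buffer for over an hour and still clear the cells that afternoon. Your apparent threshold may just mark which doses got started within 30 minutes.

Set the starting OD to about 0.6, collect a point per minute, and give a brief shake every fifth minute. Keep the buffer-only wells running to the end and correct for their loss of turbidity.

For each finished curve, fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], in which A1 − A2 is the drop between plateaus, t0 its midpoint and τ its width. Plot the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ), separately against dose. Choose the lowest dose that finishes within your holding time, confirming the clearing in the raw readings.

Not every endolysin lags for long, and three hours is only a lightly tested starting point. Your weakest effective dose will show how long routine runs must be.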